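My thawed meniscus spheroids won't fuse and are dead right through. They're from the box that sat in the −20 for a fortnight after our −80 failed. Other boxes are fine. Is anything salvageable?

Almost certainly not as living tissue. At −20°C the freezing medium remains partly liquid, so the cells spent a fortnight in concentrated salt and DMSO while ice crystals grew. Recovery culture won't reverse that, and your healthy boxes make a thawing problem unlikely.

1. If the material is irreplaceable, test one more vial beside one from a good box. Remove the DMSO stepwise, rest them for 24 to 48 hours, then use live/dead staining and resazurin.
2. If anything is alive, let the spheroids attach to plastic in medium with 10 to 20% FBS and allow two weeks for outgrowth. Any survivors are a selected population, so keep them out of comparative experiments.
3. Otherwise, use them where viability doesn't matter. They should serve for sectioning practice, dead controls, donor genotyping or rough collagen and GAG measurements, but I wouldn't trust RNA or mechanical data.
4. Restart from an unaffected box or banked cells, and mark every vial that went into the −20 so none slips into an experiment.

Keep the replacements in vapour-phase nitrogen if you can, split between two locations, since viability also declines over months at −80°C. If a freezer fails again, dry ice will hold the vials safely until you find space.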